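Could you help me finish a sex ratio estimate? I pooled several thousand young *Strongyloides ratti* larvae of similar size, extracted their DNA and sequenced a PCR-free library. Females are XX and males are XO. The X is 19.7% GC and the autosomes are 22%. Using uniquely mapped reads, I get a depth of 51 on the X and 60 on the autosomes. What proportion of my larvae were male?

Read depths arise from chromosome counts and any losses during library preparation. With amplification, this species' slightly AT-richer X can fall to roughly two-thirds of autosomal depth in females, mimicking males, so a female baseline must come first. Your library was PCR-free, which removes that cause.

Use the ordinary formula, assuming equal DNA per larva. Your ratio is R = 51/60 = 0.85, so the male fraction is 2(1 − R), or 30%. Reports on coverage bias are mixed, and you can check yours by confirming that autosomal depth stays roughly level across GC values.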